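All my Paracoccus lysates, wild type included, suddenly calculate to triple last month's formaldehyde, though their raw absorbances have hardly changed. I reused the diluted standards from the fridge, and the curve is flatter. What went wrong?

Your diluted standards have most likely lost strength in the fridge. Concentration is calculated by dividing the blanked absorbance by the slope, so a curve a third as steep triples every result. Dilute formaldehyde doesn't store reliably, and the unchanged raw readings suggest your lysates are much as they were.

Make fresh standards, ideally from a new ampoule of 16% methanol-free formaldehyde, which is about 5.3 M. Clear 37% formalin, about 13.3 M, also works, but avoid a bottle with white precipitate. In the hood, dilute 188 µL of the former or 75 µL of the latter to 10 mL for 100 mM, then dilute into your lysis buffer over your usual range. Run old and fresh standards together with a reagent blank and a couple of lysates. If the fresh curve regains last month's slope while the old one stays flat, you have your answer.

If both curves are flat, make fresh detection reagent and check the incubation, wavelength and well volume. For Nash, that usually means about 10 minutes at 60 °C and reading at 412 nm. If that doesn't help, try an independent formaldehyde stock. Should the reagent or settings prove to be at fault, rerun the lysates, because unchanged absorbance in a less sensitive assay could hide a real increase, or mean that much of the signal is background. A lysate blank without the color reagent and a spiked lysate will help separate those.

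Provided only the standards were bad, you can probably rescue the data by recalculating with the fresh curve, as long as the repeated lysates read as they did before. Reassay anything destined for publication alongside its own curve. From now on, dilute standards on the day and log the slope, investigating any shift beyond about 10 to 15%. A good R² won't warn you, because standards that fade proportionally still give a straight line.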